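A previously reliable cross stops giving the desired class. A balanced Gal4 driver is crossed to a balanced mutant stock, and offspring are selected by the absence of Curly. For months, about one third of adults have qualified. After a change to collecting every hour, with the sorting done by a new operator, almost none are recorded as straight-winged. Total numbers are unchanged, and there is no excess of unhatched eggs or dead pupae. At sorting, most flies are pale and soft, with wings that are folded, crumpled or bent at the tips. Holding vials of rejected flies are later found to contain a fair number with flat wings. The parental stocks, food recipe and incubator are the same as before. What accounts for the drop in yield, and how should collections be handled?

The flies are almost certainly being scored before their wings have expanded, so straight-winged flies are being rejected as Curly. Newly eclosed adults are pale and soft, and their folded or partly inflated wings can look bent whatever the genotype. Expansion usually finishes within about an hour, with hardening taking longer, so hourly collections catch many flies at an unscorable stage. The flat wings in the reject vials, together with unchanged totals and no excess deaths, show that the desired class is still being produced.

Separate collecting from scoring. Sort by sex at collection if virgins are needed, hold the flies on food at about 20 per vial, and score Curly at least three to four hours later, or simply the next morning. Tip very young flies into a holding vial and let their wings expand before anesthetizing them, because CO2 and brushing at that stage can leave wings permanently crumpled. Any doubtful fly should be held for another look.

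Hourly collection is also unnecessary unless the experiment requires precise ages. Completely cleared vials give virgins for about eight hours at 25°C or 16 hours at 18°C, so morning and late afternoon collections, with nights at 18°C, are enough. Curly can be weaker in flies that develop in the cold, so keep most of development at 25°C. If flies must be genotyped immediately after eclosion, use a fluorescently marked CyO in both stocks and select nonfluorescent larvae or pupae beforehand.

To confirm the explanation, have the new operator sort about 100 flies as before, keep both groups, and rescore them the next day. The overall straight fraction should return to about one third. Showing them newly eclosed, mature Curly and mature straight flies side by side should prevent a repeat. The flat-winged flies already in the reject vials can be recovered, although females housed with males should not be used as virgins.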